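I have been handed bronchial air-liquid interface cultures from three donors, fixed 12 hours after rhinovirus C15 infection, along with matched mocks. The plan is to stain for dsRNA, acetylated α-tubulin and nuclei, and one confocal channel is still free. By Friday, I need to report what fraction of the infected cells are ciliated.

I must give that channel to FOXJ1 and assign identity by it. By 12 hours, infected ciliated cells can lose apical tubulin while keeping FOXJ1, so counting tufts would misclassify them. For each donor, I will divide FOXJ1-positive infected cells, plus any flagged tufted FOXJ1-negative ones, by all scorable infected cells. Tubulin gets its own column: apical, dispersed or absent. Labs report mixed results, so I should check that tuftless FOXJ1-positive cells are more common among infected cells than among neighbors and mocks, which would favor damage over immaturity.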